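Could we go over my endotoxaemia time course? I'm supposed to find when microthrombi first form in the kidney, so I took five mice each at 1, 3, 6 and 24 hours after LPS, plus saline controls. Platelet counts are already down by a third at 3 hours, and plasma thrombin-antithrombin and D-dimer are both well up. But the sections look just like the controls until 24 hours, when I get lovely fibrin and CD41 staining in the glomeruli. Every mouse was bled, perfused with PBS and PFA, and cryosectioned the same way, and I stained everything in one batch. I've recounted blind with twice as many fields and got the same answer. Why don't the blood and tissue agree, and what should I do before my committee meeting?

My first suspicion is that perfusion washes out early, loosely attached thrombi, leaving only the anchored ones at 24 hours. Identical processing and recounting wouldn't reveal that loss.

The mismatch could also be real, because blood markers report on the whole animal. Platelets collect in lung and liver early after LPS, and renal fibrin may be lysed as it forms until PAI-1 suppresses clearance, which would fit your D-dimer.

To separate these, take three or four mice at 3 hours, plus saline controls. Under terminal anaesthesia, tie off one renal pedicle, remove that kidney, halve it and immersion-fix it. Perfuse the other as usual, then stain both together. Unperfused vessels contain ordinary platelets and fibrinogen, which most fibrin antibodies recognise, so count aggregates against unperfused saline kidneys.

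An LPS-dependent excess only in unperfused kidneys points to washout, so repeat the time course that way. If both sides are negative, stain lung and liver, and add 12 and 18 hour groups. Intravital imaging is the fallback for transient thrombi, though it mostly reaches peritubular capillaries.

Tell your committee that coagulation is activated by 3 hours and perfusion-resistant glomerular deposits appear between 6 and 24 hours, with first formation still unresolved. Bring the paired-kidney plan even if you can't run it in time.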